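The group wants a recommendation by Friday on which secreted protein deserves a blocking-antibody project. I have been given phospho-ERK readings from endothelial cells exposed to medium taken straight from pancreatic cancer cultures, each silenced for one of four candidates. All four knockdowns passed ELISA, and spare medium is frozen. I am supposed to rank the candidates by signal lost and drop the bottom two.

A saturated response barely changes when most of one stimulus is removed. My ranking could therefore discard an abundant, active protein simply because its remnants, together with other factors, still drive ERK fully.

Before dropping anything, I will thaw the control medium and dilute it stepwise until the signal just leaves its plateau. I will then retest the control and all four knockdowns at that one fixed dilution. My recommendation will show both datasets and explain that contributing in diluted medium does not establish that an antibody will work in tumours.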